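A hasty reader of a heating curve would count all the extra weight lost by polyamine-coated carbon nanotubes as polymer. Yet the coated tubes probably burn along with their coating, at temperatures that bare tubes withstand. Subtracting a bare-tube blank leaves the overestimate in place, so chemists measure the polymer's nitrogen instead.

Silicone sheets placed in tissue to sample pollutants have a related fault. They absorb some fat, which brings its own pollutant load. Organs give up different amounts of fat, in a way their fat content doesn't predict, so each sheet must be weighed for its own gain.

Both totals contain an uninvited contribution that the obvious reference fails to predict.

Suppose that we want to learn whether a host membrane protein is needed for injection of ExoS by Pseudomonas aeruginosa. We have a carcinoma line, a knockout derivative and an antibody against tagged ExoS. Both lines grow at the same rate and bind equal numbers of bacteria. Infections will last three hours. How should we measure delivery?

The tempting method is to trypsinize the cells and blot what remains, which again gives a total with two possible sources. Internalized bacteria shelter effector from trypsin, and can carry it into the sample as fat carries pollutant into silicone. If the knockout merely reduces uptake, its fainter band could get the protein wrongly declared an injection factor.

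Equal binding is no safeguard, because uptake can still differ severalfold, and limited, correlative evidence suggests that the band can follow it. Pair the blot with identically infected slides. Label outside bacteria, fix and permeabilize, then label all bacteria in a second colour. Count the two populations separately in roughly 150 cells per line. Unlike a sheet's weight gain, these counts supply no correction formula. If uptake is similar, an injection defect is a reasonable reading. If band and uptake fall together, report less cell-associated ExoS accompanying less internalization.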